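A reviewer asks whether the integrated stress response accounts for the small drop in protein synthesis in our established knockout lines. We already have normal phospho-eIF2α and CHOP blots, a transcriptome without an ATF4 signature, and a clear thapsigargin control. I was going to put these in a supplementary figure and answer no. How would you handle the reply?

Include the figure, but say that it leaves mild activation open. Cells living with a defect can translate extra ATF4 without visibly changing those markers, and detecting thapsigargin's large effect does not prove otherwise. Then add this experiment.

1. Introduce a red reporter carrying ATF4's two upstream open reading frames, plus GFP on a duplicate promoter, into parental cells and independent clones. Transduce fewer than half the cells and sort all lines alike.
2. Compare vehicle with ISRIB (500 nM, 24 hours), and verify induction with thapsigargin (250 nM, overnight). Adjust the doses for your cells.
3. Collect 5,000 or more single cells per sample by cytometry on four days. Express median red/GFP relative to each day's parental vehicle sample.
4. Repeat with the blue-tagged missing protein or the tag alone, gating on blue cells.

A consistent elevation that both ISRIB and rescue reverse supports activation, provided declining GFP is not the sole cause. Detection limits are not established, so show every day's value. To answer the reviewer fully, also test whether about a week of ISRIB restores protein synthesis.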